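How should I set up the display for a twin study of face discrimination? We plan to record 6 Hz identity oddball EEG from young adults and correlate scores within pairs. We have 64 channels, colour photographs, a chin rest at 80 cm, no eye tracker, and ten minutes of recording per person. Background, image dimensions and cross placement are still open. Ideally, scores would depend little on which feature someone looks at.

Your last wish invites a trade: making a stimulus compact enough that all of it falls near the centre of gaze. But whatever draws the parts together also makes their details finer, and those may become hard to pick up in one brief look. As a signal shrinks, more of the apparent variation between people is noise.

For you, that would mean tiny faces, feeble identity responses and twin correlations dragged towards zero. You could conclude that the ability hardly runs in families when you had barely measured it.

The explanation is uncertain, but the cost is well supported. With faces 3° tall and two minutes per condition, only about 15% of adults are significant at all five fixation positions. Nor do the differences between positions evidently go away. Detection stops improving at about 6.7°.

Make the faces 6.7–8.5° tall, which is about 9.4–12 cm at your distance. Spend the ten minutes on two one-minute trials at each of five positions: left eye, right eye, just below the nasion, nose and mouth. For each, sum the oddball harmonics, excluding multiples of 6 Hz, pool the occipitotemporal channels and require z > 1.64. If you must cut down to one position, 6.7° with the cross just below the nasion is a reasonable compromise.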